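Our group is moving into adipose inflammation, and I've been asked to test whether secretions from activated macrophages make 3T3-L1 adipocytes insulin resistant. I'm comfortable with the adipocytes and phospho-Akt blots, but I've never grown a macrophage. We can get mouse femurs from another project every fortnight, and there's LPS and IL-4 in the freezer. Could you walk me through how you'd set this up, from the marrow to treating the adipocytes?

I'd make bone marrow derived macrophages, pulse them with LPS, then collect their secretions in fresh medium, since LPS acts on adipocytes directly. You'll need to buy M-CSF, although 20% L929 conditioned medium is a cheaper, more variable substitute.

- On day 0, flush the femurs aseptically with cold medium through a 25G needle, strain at 70 µm and spin at 300 g for 5 minutes. Seed about 4 million cells per 10 cm dish in 10 mL DMEM with 10% heat inactivated FBS, antibiotics and 25 ng/mL M-CSF. Use bacteriological dishes, as macrophages cling stubbornly to culture plastic.
- Add 5 mL of the same medium on day 3.
- On day 7, lift with cold PBS containing 5 mM EDTA and replate overnight at 1 million per well in six well plates. Expect over 90% to be positive for F4/80 and CD11b.
- Treat with 100 ng/mL LPS for 4 to 6 hours, 20 ng/mL IL-4 for 24 hours, or nothing, timed to finish together. Keep the LPS pulse short and save its medium, because TNF is released early and washing discards whatever has built up.
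- Wash three times, then collect for 24 hours in 2 mL DMEM with 0.5% low endotoxin BSA. Spin, filter and store single use aliquots at minus 80°C. Confirm activation by TNF or IL-6 ELISA.
- Treat mature adipocytes for 24 hours with this diluted 1:1 in fresh medium. Serum starve for 3 hours, give 10 nM insulin or vehicle for 10 minutes, and blot for Ser473 and total Akt.

Include medium from cell free wells taken through the same LPS treatment and washes, plus 10 to 20 ng/mL TNF as a positive control. I'd expect the LPS group to blunt signalling and the IL-4 group to do little. If the effect is weak, try 1 nM insulin and 48 to 72 hours of exposure, then transwell coculture for continuous secretion. Also compare TNF in the pulse and collection media, and shorten the pulse if most came out before the wash.

Use at least three mice as biological replicates, and freeze spare marrow in 90% FBS with 10% DMSO so you aren't tied to the fortnightly supply.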